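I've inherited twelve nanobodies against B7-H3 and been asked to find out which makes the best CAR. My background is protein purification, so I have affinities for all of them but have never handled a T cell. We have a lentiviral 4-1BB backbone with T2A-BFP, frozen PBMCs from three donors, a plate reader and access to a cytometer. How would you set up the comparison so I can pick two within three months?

I'd screen all twelve side by side in primary T cells and choose on repeated killing and low tonic signaling, since affinity predicts CAR performance poorly. Keep the hinge constant, and find a T cell colleague to supervise your first run.

- In weeks 1 to 4, confirm lentiviral biosafety approval, clone everything, and make virus in 293T cells. Include a published B7-H3 CAR, such as an MGA271-based one, and an irrelevant CAR. Titer on Jurkats by BFP, and practice with spare PBMCs. Obtain luciferase-expressing targets now: a B7-H3-high line such as A375, a low line, and ideally a knockout.
- In weeks 5 to 7, screen one donor. Isolate T cells, activate with CD3/CD28 beads at 1:1, and transduce a day later at an MOI of 3 to 5, aiming for 30 to 50% BFP. Keep them near one million per mL in RPMI with 10% FBS and 100 IU/mL IL-2. Remove beads around day 5 and assay around day 10.
- In weeks 8 to 11, test the best four in all three donors, adding fresh tumor cells every three days for four rounds and counting surviving targets and T cells. Keep week 12 spare.

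Before the screen, check surface CAR with an anti-VHH antibody, since cells can be BFP positive with very little CAR. If a construct barely stains with either this or labeled antigen, sequence it and check for CAR protein on a CD3 zeta western blot before blaming the nanobody.

For constructs with comparable CAR expression, equalize BFP percentages with untransduced cells. Plate 10,000 targets per well in triplicate, without IL-2, at CAR cell to target ratios of 3:1, 1:1, 1:3 and 1:9. At 24 hours, read luciferase and run an interferon gamma ELISA. Look for tonic signaling as raised CD25, PD-1 or cytokine without targets.

Drop anything that expands poorly or attacks the knockout, then pick the two that control tumor longest, preferably against different epitopes. If virus production runs late, shortlist by CD69 induction in Jurkats.

Your purification skills will help, because labeled 4Ig B7-H3, the main human isoform, confirms that each displayed nanobody still binds.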